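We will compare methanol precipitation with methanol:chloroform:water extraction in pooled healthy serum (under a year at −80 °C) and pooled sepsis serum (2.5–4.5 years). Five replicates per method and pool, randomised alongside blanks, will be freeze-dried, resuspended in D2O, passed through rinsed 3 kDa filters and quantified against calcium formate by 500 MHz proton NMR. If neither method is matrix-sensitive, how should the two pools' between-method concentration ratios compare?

I start with what the NMR measures: the protons of each metabolite that survive extraction, drying and filtration, relative to formate. Each result is essentially the pool's concentration multiplied by the method's recovery. Dividing one method's result by the other's within a pool cancels the starting concentration and leaves a ratio of recoveries.

My first worry is the unequal storage, since several years at −80 °C could shift labile metabolites such as glutamine. But both methods draw on the same stored pool, so even a 50% loss would cancel. Storage would matter only if it pushed a metabolite near the quantification limit, or changed proteins and lipids enough to affect one extraction preferentially. For well-measured polar metabolites in continuously frozen serum, I expect little effect.

Could something else contribute to the reference signal? Serum contains formate, roughly tens of micromolar and perhaps more in sepsis. Against a millimolar standard that is a few percent, and most of it cancels because both methods carry it. The blanks would reveal residual methanol or filter glycerol.

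If a method were matrix-sensitive, I would see something different. For example, if lower albumin in sepsis improved tryptophan recovery with only one solvent system, tryptophan's ratio would differ between pools. I could not then say whether disease or storage had changed the matrix, but that does not affect the prediction here.

If neither method is matrix-sensitive, I expect each metabolite's between-method ratio to be the same in both pools, within replicate error. The ratios need not equal one and can vary among metabolites. If methanol recovers 20% more of a compound, its ratio should be about 1.2 in both pools, however different their absolute concentrations. Sepsis ratios plotted against healthy ratios should follow the identity line.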